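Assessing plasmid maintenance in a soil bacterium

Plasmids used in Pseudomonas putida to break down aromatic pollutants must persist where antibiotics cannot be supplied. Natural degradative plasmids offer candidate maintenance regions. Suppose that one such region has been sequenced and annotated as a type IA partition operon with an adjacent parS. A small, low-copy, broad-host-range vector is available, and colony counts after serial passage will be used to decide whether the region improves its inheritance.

Most workers would first put the region into the multiple cloning site and compare the product with the empty vector. This can wrongly condemn a good cassette. ParB loads at parS and spreads into adjoining DNA, where it can silence replication or selection genes. Terminators do not halt it, and its reach of several kilobases makes spacers unreliable. Tightly bound LacI offers a barrier.

1. Establish that P. putida rapidly loses the empty vector. Behavior in E. coli is not a safe guide.
2. Assemble, in order, a symmetric high-affinity lac operator, a cloning site, the whole operon with its promoter and accessory genes, parS, another cloning site and a second operator.
3. Leave the origin, replication genes, resistance marker and any reporter outside this interval.
4. Add lacIq to the backbone. This is the decisive step, since operators without abundant repressor do not protect the vector. A functional cassette may be retained by most cells with lacIq and by only a small minority without it.
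5. Use media free of IPTG and other lac inducers, which release the repressor.
6. Prepare empty and cassette-bearing vectors, each with and without lacIq, and passage three independent cultures of each without antibiotic.
7. Plate nonselectively at 0, 20 and 40 generations, then replica plate onto selective agar. Retention equals resistant colonies divided by total colonies.
8. Measure copy number by qPCR to look for interference with replication.

Judge each cassette construct against its matched empty vector. A benefit seen only with lacIq suggests that spreading had concealed partition activity. Direct support for the design is confined to E. coli and is slight even there, with blockage inferred from retention. The four-way comparison is therefore needed in P. putida and in every further host.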